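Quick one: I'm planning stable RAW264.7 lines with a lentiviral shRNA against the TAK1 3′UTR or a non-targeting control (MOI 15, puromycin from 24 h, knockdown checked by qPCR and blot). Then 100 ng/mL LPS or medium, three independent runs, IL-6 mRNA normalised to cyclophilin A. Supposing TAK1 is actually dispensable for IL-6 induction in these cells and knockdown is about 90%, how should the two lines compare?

A misleading outcome here would be an IL-6 difference between the lines despite convincing knockdown and a normal response in the control. Working backwards, the step those checks cannot see is what else the hairpin silences. Its seed sequence can repress unrelated transcripts, and a non-targeting hairpin has a different seed. Repeating the stimulation would reproduce that error. However, seed effects are usually modest, so a severalfold change would require a substantial hit on something that limits IL-6 induction. That is possible with a single hairpin, but it is not the expected outcome.

Transduction could also alter the cells. An MOI of 15 may trigger antiviral signalling or burden the small-RNA machinery, but both lines receive the same treatment, and the acute response should subside during expansion. Only a persistent, unequal effect would separate them.

Finally, TAK1 supports macrophage survival, so knockdown could select unusual survivors even if IL-6 induction does not need it. This would require considerable cell loss or a growth disadvantage. With roughly a tenth of the protein remaining and a pooled population, a distortion large enough to dominate the LPS response is not the likeliest result, and it should be evident from poor recovery or viability.

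If TAK1 is dispensable, the two lines should therefore look much the same: low IL-6 mRNA in medium and strong, comparable induction with LPS, giving a knockdown-to-control ratio near one. The stimulated, cyclophilin-normalised values are the best comparison, because near-undetectable baselines make fold induction unstable. That result would show that IL-6 induction tolerates 90% depletion, although it could not by itself exclude a role for the remaining TAK1. Should a difference appear, rescue with a TAK1 cDNA lacking the 3′UTR would test whether TAK1 loss caused it.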